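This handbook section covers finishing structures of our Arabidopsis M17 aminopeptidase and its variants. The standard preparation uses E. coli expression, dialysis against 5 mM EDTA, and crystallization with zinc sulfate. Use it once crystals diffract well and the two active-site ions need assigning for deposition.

1. Postpone final refinement, because host manganese can persist at both sites and mimic zinc, even giving anomalous peaks near 1 Å.

2. Back-soak a crystal and record fluorescence to learn which elements are present. Manganese emits at 5.90 keV and zinc at 8.64 keV.

3. Collect anomalous data from it at 0.98 and 1.305 Å, because zinc's edge lies between them.

4. Compare identically calculated maps. Assign zinc where the peak falls roughly fivefold at 1.305 Å. Where it rises, follow the fluorescence, since manganese shares that behavior with several metals.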